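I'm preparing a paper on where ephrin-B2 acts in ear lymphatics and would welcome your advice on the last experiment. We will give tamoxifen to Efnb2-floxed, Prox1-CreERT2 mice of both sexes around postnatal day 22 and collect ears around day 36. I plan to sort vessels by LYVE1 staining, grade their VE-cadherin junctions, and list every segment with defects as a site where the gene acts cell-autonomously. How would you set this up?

Your capillary claim needs a second cross, using Pdgfb-CreERT2 on the same schedule. That driver reaches collectors and blood vessels while normally leaving lymphatic capillaries alone. Even so, Efnb2 deletion with it disorganizes capillary buttons at this stage, probably as a knock-on effect of damaged collectors. A list of defective segments therefore cannot tell you where the gene acts.

Put R26-mTmG into both crosses and establish which ear vessels recombine after your day 22 induction. Give each cross its own tamoxifen-treated, Cre-positive control littermates.

Change your sorting rule too. Mutant collectors turn on LYVE1, so follow each candidate capillary to its blind end. Have someone who does not know the genotypes grade equivalent capillaries in mutants and controls, then check the reporter status of the abnormal ones.

Expect defects in both mutant lines. That outcome leaves a local capillary role open. If you see it, state that normal buttons require Efnb2 within the targeted cells, and take capillaries off your list of demonstrated cell-autonomous sites.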